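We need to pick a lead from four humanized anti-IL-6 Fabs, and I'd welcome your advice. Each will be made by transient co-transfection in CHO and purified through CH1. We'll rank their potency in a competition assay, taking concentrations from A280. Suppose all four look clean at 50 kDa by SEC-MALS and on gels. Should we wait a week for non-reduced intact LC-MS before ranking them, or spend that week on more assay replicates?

A clean 50 kDa signal can come from Fd (VH-CH1) joined to light chain, or from two Fd chains joined together. Certain humanized heavy chains are secreted by transient CHO cells as stable, disulfide-linked homodimers even when light chain is supplied. CH1 resin collects both species, and your sizing methods cannot tell you which predominates.

Wait for the LC-MS. A280 counts homodimer as though it were Fab, so an affected sample would have the wrong Fab concentration throughout its dilution series. Self-pairing depends on sequence, so the error could differ among candidates and reorder them. Replicates would simply repeat it.

Have each unreduced sample compared against its own calculated Fd–light and Fd–Fd masses. An Fd–Fd peak identifies homodimer, but don't use its height to correct the concentration, because it does not give the exact fraction.

For an affected candidate, first try re-expression with a fivefold molar excess of light-chain DNA. This can make low dimer levels undetectable in IgG but may not do so for Fab, so measure the mass again. Choose your lead using preparations that show only Fd–light.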